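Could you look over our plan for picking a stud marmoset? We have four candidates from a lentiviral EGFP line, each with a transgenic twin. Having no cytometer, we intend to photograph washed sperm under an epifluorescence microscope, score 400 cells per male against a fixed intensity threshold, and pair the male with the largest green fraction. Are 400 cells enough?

Counting more cells won't make that ranking reliable. By flow cytometry, a non-carrier marmoset with a transgenic twin can show roughly a third of his sperm as green and beat a transmitting founder. Your microscope also thresholds brightness, so assume the same risk.

Run transgene PCR on sperm DNA, with host-gene, wild-type and diluted-carrier controls. Also test skin fibroblasts after freezing, thawing and at least 5 days of reculture, alongside beta-actin. Blood and untreated skin can be positive from the twin's cells. Pair a male who passes both PCR tests.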